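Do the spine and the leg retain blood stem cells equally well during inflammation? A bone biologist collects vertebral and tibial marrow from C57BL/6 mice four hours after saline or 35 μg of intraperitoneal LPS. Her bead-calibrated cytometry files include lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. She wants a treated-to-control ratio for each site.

The natural first move is to replace inflammation-sensitive Sca-1 with CD201. However, cells counted equal cells present multiplied by the fraction staining positive. Hence:

Observed ratio = true ratio × (treated positive fraction ÷ control positive fraction).

LPS sharply lowers CD201 within four hours, so the observed ratio falls even when every cell remains.

Instead, calculate each site's ratio from identically gated Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, whose numbers should hold this early, and present CD201 separately. Stability at every skeletal site is unproven, so inspect each for Sca-1 and c-Kit shifts.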